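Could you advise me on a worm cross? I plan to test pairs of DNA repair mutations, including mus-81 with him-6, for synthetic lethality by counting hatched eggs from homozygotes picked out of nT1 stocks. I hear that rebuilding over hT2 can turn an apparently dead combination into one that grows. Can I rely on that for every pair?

A quick count would wrongly write off mus-81; him-6, which gives no viable progeny from nT1 stocks. For that pair, hT2 works: outcross each mutation at least four times, build mus-81/hT2; him-6, and expect roughly 15–20% hatching from first-generation homozygotes. It also works for slx-1; him-6.

Your other pairs might be truly lethal, or might fare badly from hT2 too. Whenever one gives zero, outcross, genotype homozygotes from balancer-free heterozygotes, and compare about ten broods with the original stock's. Keep any line that breeds, and reserve "completely lethal" for pairs that fail both ways.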